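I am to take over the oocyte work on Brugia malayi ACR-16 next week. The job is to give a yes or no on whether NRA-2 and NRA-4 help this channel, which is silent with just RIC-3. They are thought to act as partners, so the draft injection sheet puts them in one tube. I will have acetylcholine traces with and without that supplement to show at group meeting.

Each trace will reflect whatever working channels the whole injection delivers to the surface, so it cannot tell me what either protein does separately. For this receptor that matters: NRA-2 with RIC-3 gives a little current, and including NRA-4 reduces it. I could report a false no.

I need receptor plus RIC-3 with neither, with each, and with both, from one batch on one day, beside a reliable relative. Other receptors benefit from the pair, so it gets its test. I will rewrite the sheet and retain both only if they do no worse than the better one.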